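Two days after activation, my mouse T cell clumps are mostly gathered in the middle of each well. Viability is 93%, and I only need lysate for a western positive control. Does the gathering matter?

No, that's fine. Activated T cells form clumps, and these readily collect in the middle, either by settling in round-bottom wells or through gentle swirling when a flat plate is moved. Clumping with 93% viability at two days is what you'd expect from a healthy activation.

If this time point suits your target, go ahead and harvest. Pipette the clumps apart, wash in cold PBS to remove serum, and remove any activation beads with a magnet. Lyse at roughly 10 million cells per 100 to 200 µL of RIPA with protease inhibitors, adding phosphatase inhibitors for a phosphoprotein. After 20 minutes on ice, spin out the debris and freeze single-use aliquots so the same control lasts for many blots.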